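Light at 295 nm is supposed to excite only the tryptophan in a protein. Near pH 8, however, some proteins emit even with their tryptophan removed, probably from ionized tyrosines. This extra glow survives buffer subtraction and can make a buried tryptophan seem exposed.

Choosing wavelengths to suit one emitter does not silence the others. Any that reside in the specimen, and are missing from the blank, get measured under the wrong name.

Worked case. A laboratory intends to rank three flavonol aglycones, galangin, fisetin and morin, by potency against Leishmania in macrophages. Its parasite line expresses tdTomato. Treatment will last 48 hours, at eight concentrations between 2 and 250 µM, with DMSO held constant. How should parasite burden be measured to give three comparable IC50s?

A red plate reading is tempting, since flavonols emit chiefly green. That is the same trust in wavelength that misleads the protein chemist, with tdTomato standing for tryptophan and treated macrophages for the rest of the protein. Their background would pass for surviving parasites, and unequal backgrounds could scramble the ranking.

These compounds do interfere, probably by fluorescing while associated with cells. With 535/25 and 595/35 filters, the onset is near 30 µM for galangin and fisetin and 75 µM for morin, though these limits rest on little evidence. Neither washes nor blanks dependably remove it.

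Measure burden by microscopy. Stain treated chamber slides with Giemsa, and score amastigotes in 200–500 macrophages per culture. The infection index is percentage infected × mean amastigotes per infected cell. Fit each IC50 to inhibition, calculated as 100 × (1 − treated index/vehicle index). Reserve fluorescence for doses that add no signal to washed, uninfected macrophages.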